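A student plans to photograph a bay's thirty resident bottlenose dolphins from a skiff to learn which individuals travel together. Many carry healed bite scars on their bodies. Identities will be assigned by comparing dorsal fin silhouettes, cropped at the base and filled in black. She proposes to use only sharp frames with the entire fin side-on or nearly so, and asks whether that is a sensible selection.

Question 1. When can a side-on rule waste evidence?

It can do so when body scars carry the identification, as in Rice's whales, whose sunken cookiecutter scars can show clearly in oblique photographs.

Question 2. Which fact settles this case?

She will compare silhouettes, which preserve only the fin's outline. Body scars contribute nothing, however clear they are in the original.

Question 3. What should she do?

Oblique views foreshorten outlines, so she should proceed as proposed, using complete fins seen broadside or at a slight angle.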